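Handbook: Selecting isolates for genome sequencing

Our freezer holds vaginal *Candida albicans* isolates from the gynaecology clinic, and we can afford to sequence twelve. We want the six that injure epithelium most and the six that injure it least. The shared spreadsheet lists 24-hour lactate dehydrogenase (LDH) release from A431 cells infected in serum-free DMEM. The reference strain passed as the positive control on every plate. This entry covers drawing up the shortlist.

1. Set the spreadsheet aside. Damage requires hyphae, which most vaginal isolates barely form in DMEM, even when the unusually filamentous reference works.
2. Repeat the infections in serum-free, phenol red-free RPMI-1640, because it lets most isolates filament.
3. Add one yeast per 100 epithelial cells for 24 hours, which is enough to separate isolates.
4. Confirm hyphae and LDH above uninfected background in clinical wells, since the reference cannot vouch for them.
5. Choose both extremes from independent repeats, so that you sequence groups defined by reproducible differences.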